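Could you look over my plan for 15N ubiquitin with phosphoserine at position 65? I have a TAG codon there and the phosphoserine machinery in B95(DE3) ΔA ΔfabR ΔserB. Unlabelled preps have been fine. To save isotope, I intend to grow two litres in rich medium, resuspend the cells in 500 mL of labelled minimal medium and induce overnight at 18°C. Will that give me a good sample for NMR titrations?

Change the culture plan. Your strain lacks release factor 1, so near-cognate tRNAs can insert ordinary amino acids at TAG. Dense, cool cultures give plenty of full-length protein, but up to 90% may lack phosphate.

Dilute a non-inducing overnight starter 1:100 straight into complete labelled medium, such as Celtone complete. Grow at 37°C, add 1 mM IPTG at OD600 0.6–0.8 and stay at 37°C, cooling towards 25°C only for solubility. Never concentrate the cells. Roughly 80–90% phosphorylation is realistic, but sites may differ, so check an unlabelled pilot on a Phos-tag gel first.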